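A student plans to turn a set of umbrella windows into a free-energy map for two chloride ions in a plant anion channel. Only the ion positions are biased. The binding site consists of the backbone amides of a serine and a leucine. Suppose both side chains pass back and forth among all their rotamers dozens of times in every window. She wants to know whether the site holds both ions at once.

**When can a side chain make such a map misleading?**

It can when its rotamers exert different forces on the ions and seldom interconvert. In CLC-ec1, the rotamer held by the backbone ligand F357 decides whether a two-ion minimum appears.

**Does that concern apply here?**

No. Both side chains exchange repeatedly in every window, so her data already average the rotamers with their proper weights.

**How should she proceed?**

She should discard equilibration, confirm histogram overlap and convergence, unbias the windows as usual, and read stability from that single map.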